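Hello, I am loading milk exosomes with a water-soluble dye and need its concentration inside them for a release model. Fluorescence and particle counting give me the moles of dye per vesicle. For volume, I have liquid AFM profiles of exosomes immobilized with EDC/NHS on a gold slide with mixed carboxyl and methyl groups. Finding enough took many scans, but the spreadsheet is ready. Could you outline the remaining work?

Your long search worries me, because that slide may be destroying or overlooking the larger exosomes. It can give diameters about twofold too low even after allowing for flattening, which would make your concentration roughly eightfold too high. Here is my plan.

1. Remeasure on mica, which should give fuller fields and taller vesicles when coated as follows. Give it half an hour each with 0.01% poly-L-lysine, 0.2% glutaraldehyde and your sample in amine-free buffer, washing with PBS every time. Scan it wet within a day.
2. Take each height H and tip-corrected diameter D, and compute d = (D²H)^(1/3). See whether H/D drops as d rises, which signals extra spreading of big vesicles.
3. Get electron microscopy sizes for this batch, since the case for mica is not yet well established. Continue with whichever support matches, and try another if neither does.
4. Subtract twice the membrane thickness from each d, calculate the sphere volumes and average them. Divide your moles per vesicle by that average to obtain the internal concentration.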